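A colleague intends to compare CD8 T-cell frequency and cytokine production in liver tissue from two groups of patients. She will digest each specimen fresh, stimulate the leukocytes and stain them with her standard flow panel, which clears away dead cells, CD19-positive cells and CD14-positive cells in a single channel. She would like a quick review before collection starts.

One change is needed: CD14 should have a separate fluorochrome. Human liver contains authentic CD8 T cells that bear this marker and respond strongly to stimulation. Her panel would discard them in proportions that vary between patients, lowering the counts unevenly.

She should gate single, lymphocyte-sized CD8 T cells before viewing CD14. Because reported frequencies vary among laboratories, she should also analyse a few early specimens with and without the positive cells, using a fluorescence-minus-one control to define them. The study can then proceed with those cells in its CD8 totals.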